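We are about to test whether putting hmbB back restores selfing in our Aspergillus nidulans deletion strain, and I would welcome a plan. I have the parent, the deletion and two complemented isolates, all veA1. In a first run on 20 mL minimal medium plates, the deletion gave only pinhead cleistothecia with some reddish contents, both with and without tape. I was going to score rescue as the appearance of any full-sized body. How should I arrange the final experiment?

Change that criterion, because the deletion itself can make full-sized bodies. It does so on deep, unsealed agar, apparently because this restricts oxygen to an intermediate degree. Both of your setups would miss that.

1. Pour 40–45 mL per 9 cm dish for all four strains. Include complete medium, on which the effect is known, alongside minimal.
2. Inoculate centrally and incubate at 37 °C in total darkness, with lids on and no tape or airtight container. Repeat your earlier conditions too, as the evidence is modest and the best depth may depend on your dishes.
3. Reserve plates for weeks two, four and six, checking for drying. The deletion needs four to six weeks to build up spores, which lose viability meanwhile.
4. Search the colony rim for large bodies and record how common each size class is. Measure and crush at least ten cleaned bodies separately. Count microscopically, since that reddish material may be granular debris.
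5. Plate at least 100,000 deletion spores, and dilutions of the others.

Judge rescue by large-body frequency, yield and viability under matched conditions. Deep agar alone will not restore viability.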